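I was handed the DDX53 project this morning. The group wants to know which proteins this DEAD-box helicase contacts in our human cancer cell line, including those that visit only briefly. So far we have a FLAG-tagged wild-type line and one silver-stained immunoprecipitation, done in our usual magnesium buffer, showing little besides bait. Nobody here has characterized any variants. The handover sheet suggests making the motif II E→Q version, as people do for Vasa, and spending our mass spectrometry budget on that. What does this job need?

I need to hold partners that leave during ATP turnover, but E→Q does not guarantee that. In another helicase, Vasa's trapping mutation can weaken protein binding while still clamping RNA. I'll keep wild type, let complexes assemble normally, and try stalling them at lysis by chelating the magnesium that hydrolysis requires.

My buffer will be 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, without magnesium or ATP. After checking that the beads tolerate dithiothreitol, I'll bind for one hour at 4°C and wash three times in that buffer.

Evidence for chelation is thin, so my pilot also needs 5 mM magnesium acetate replacing EDTA, both alone and with ATP or AMP-PNP. I'll compare bait-specific bands, using untagged cells as the control. Nucleotide recruits some partners and displaces others, so samples with and without it go to mass spectrometry.

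I'll confirm hits by reciprocal endogenous immunoprecipitation and purified-helicase pull-downs. A mutant earns its place only by beating wild type.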